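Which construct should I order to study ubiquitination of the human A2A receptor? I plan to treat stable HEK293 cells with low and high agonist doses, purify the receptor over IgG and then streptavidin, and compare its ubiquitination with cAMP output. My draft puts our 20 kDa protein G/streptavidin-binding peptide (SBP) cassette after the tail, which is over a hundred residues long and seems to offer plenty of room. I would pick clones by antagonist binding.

Put the cassette on the N-terminus. Despite the tail's length, expect your draft to need around twenty times more agonist for a half-maximal cAMP response. Interference with Gs is the likely explanation, though it is unproven. Antagonist affinity stays normal, so your screen would pass the defective clones.

After the promoter, Kozak sequence and start codon, place two protein G domains, a TEV site, SBP and the complete receptor with its own stop codon. A2A signals normally in this arrangement, even though its N-terminus is short and lacks a signal peptide.

Pick about three clones and use saturation binding to pair them with untagged lines of similar Bmax, because surplus receptor can mask weak coupling. Measure cAMP across a full CGS21680 dilution series, as a top dose alone can look normal. Divide the tagged EC50 by the untagged EC50, and proceed if the result is about one, allowing for clone scatter, with similar plateaus.

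Passing this test does not establish normal ubiquitination, so confirm your main findings on immunoprecipitated untagged receptor.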